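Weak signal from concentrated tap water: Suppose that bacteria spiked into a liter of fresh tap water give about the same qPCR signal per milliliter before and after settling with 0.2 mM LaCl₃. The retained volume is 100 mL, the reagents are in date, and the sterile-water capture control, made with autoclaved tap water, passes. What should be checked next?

A passing autoclaved control doesn't clear the flocculation, which can fail in non-autoclaved tap water. Adding 20 mM sodium bicarbonate before the lanthanum raises capture by a species-dependent amount, though this isn't assured for every supply. Flocculate duplicate untreated liters with and without it, each spiked with 10⁶ CFU of your target. Assay both phases, multiply concentration by volume and calculate the floc's fraction of the total. About 10% means no enrichment. Keep the bicarbonate if it clearly raises that figure, and use a different concentration method if detection remains inadequate.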